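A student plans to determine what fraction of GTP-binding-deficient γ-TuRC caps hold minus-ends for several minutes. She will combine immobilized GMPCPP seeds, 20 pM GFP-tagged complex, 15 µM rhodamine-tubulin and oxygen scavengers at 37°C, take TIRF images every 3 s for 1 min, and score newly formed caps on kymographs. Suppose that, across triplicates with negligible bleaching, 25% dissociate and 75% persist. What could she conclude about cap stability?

The main thing to check is how long each cap is actually watched. Your movie lasts 60 s, and new caps arrive throughout it, so the average cap can be followed for only about 30 s. One arriving at 50 s counts as persistent after surviving just 10 s. Tubulin at 15 µM will not run out in that time, and bleaching is negligible, so the observation window is the limitation.

Its effect could be large. If all caps dissociated at a single rate, losing 25% in this window would imply roughly 0.01 per second, or a mean lifetime near 100 s. Only about 15% would then last three minutes, and 5% would last five. Yet the same split could arise if a quarter fell off within seconds and the rest held for an hour. Triplicates would reproduce the split in either case.

You could conclude that the mutant caps minus-ends and that some caps are lost within a minute, but not that 75% hold for several minutes. Record for about 10 to 15 minutes, recheck bleaching, and score caps that form early enough to allow five minutes of follow-up. Plot survival from each cap's arrival, treating those still bound at the end as censored.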